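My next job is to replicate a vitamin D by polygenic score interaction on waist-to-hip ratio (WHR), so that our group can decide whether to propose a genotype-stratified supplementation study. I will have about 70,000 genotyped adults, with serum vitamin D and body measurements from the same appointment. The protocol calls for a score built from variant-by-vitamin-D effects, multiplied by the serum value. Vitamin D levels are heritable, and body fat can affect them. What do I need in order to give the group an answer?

The proposal needs vitamin D to be the modifier, and repeating the protocol can't establish that. If WHR modifies genetic effects on vitamin D, the serum value contains g×WHR, where g is a genetic value. The interaction score picks up g, leaving roughly g²×WHR in my product. That covaries with WHR by construction. A reverse interaction worth about a tenth of vitamin D's variance is enough to give false positives routinely, and I'd expect them to survive a move to a fresh cohort.

So the main thing I need is an additive polygenic score for vitamin D to put in the product. It carries no g×WHR term. I'll still run the serum version for comparison.

First, I'll take 56,000 people for discovery and run a variant-by-vitamin-D scan of WHR and an additive scan of vitamin D. For the other 14,000, I'll calculate WHR's additive score S_add, its interaction score S_int, and the vitamin D score S_D. My test is the product term in:

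WHR ~ S_add + vitamin D + S_int + S_int×S_D + age + sex + season + ancestry components

Then I'll turn the question around, with new scans treating vitamin D as outcome and WHR as exposure. Two directions means 0.025 apiece.

I'm not confident that S_D will be strong enough, and serum levels may be skewed. A null could mean little, and a hit in just one direction would be no more than a pointer. I'll therefore simulate on our genotypes under no interaction and under a believable one-way interaction in each direction, copying the traits' heritabilities, correlation, skew and residual variance pattern. Both products get run both ways.

I'll support developing the proposal if S_int×S_D is significant and the simulations give about 5% false positives with useful power in both directions. If only the serum product replicates, I'll tell the group to hold off.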